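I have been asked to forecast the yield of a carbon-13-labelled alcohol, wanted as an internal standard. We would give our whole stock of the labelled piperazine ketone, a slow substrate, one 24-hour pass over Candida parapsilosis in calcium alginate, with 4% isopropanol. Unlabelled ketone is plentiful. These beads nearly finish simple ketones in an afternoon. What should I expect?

My only benchmark is a reaction quick enough to flatter almost any preparation. Even the ingredient that merely binds a support can affect its catalyst, and I might not see that until the chemistry gets hard. So I should expect incomplete conversion, with some label possibly wasted just because we gel with calcium.

Fresh zinc-gelled beads of this yeast can get substantially more alcohol out of slow piperazine ketones. The explanation is open, and results differ too much between ketones for me to quote a yield. Zinc's drawback comes with reuse, and we have only one pass, so I will try it first.

I will cure matched beads for 12 hours in chilled 2% w/v zinc chloride and calcium chloride, then wash three times in 50 mM Tris, pH 7.5. A 24-hour time course on unlabelled ketone, with an enantiomeric excess check, will supply my forecast and decide which beads get the labelled stock.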